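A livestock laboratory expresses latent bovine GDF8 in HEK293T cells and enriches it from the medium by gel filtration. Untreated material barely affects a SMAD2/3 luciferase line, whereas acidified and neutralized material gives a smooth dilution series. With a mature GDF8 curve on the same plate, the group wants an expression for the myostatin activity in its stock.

Gel filtration collects host proteins alongside GDF8. Any that signal after acidification contribute background B to the ligand activity L. At dilution factor D, assuming additivity, the curve returns

E = (L + B)/D.

Both terms can be silent before acid and both dilute together, so neither untreated wells nor titration separates them. A second equation comes from adding 100 nM GASP1, which selectively blocks GDF8 and GDF11:

E′ = B/D, hence L = D(E − E′).

Because the curve bends, convert each unsaturated reading to concentration before subtracting. Verify that GASP1 silences a comparable dose of standard.

Evidence on B is limited, and latent TGFβ is only a suspected source, so measure it independently. Purify matched empty-vector medium identically, hold it at pH 2.5 for an hour alongside the sample, and neutralize. It should read near E′. Test additivity through agreement between dilutions and recovery of standard spiked into this mock.

Finally, confirm GASP1-sensitive activation without acid on reporter cells transfected a day earlier with the protease TLL2. Report L in mature GDF8 equivalents, which describe activity rather than mass released.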